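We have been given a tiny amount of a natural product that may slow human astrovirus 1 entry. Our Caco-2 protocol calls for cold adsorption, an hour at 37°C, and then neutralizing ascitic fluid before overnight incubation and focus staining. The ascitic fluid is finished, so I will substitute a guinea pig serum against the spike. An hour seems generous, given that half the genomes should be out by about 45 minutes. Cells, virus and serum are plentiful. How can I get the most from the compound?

Keep the compound in the freezer until you have timed the new serum. An hour is about the midpoint for escape from a monoclonal, but with polyclonal serum that midpoint can be nearer two hours. Genome release provides no ceiling, even though the particle must be taken up first. You could spend your sample on a plate with too few control foci to show an effect.

Settle on one serum dilution, incubation length and temperature. With solvent only, add serum after 0, 30, 60, 120, 180 and 240 minutes of warming, alongside wells that receive none. Check that immediate addition abolishes nearly all foci. Plot the ratio of serum to no-serum counts and read off the time at 0.5. Add earlier points if you have overshot by 30 minutes, or later ones if the curve is still rising.

Test the compound at that time, with its own no-serum wells, and look for a reduced ratio.

Two hours is only a starting estimate, resting on limited evidence. Sera do not always give long times: metapneumovirus can largely escape antiserum in ten minutes.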